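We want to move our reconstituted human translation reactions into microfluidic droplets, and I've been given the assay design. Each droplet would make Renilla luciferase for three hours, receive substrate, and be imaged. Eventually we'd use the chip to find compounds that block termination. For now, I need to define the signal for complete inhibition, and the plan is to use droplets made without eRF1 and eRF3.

Those reference droplets may be nearly as bright as the rest. Given hours, purified human reactions lose little luciferase activity without release factors, although some of the protein shifts into slower bands that resist RNase. Dividing the mix into droplets doesn't give the camera any way to see protein size, so a real inhibitor could go unnoticed.

Since this varies from lab to lab, I'll check it on our chip before building a screen. I'll make three emulsions with an N-terminally tagged reporter at the intended time and magnesium level: complete, minus both release factors, and minus eEF2. After imaging, I'll break each emulsion and blot the pooled contents, collecting enough to see weak bands anywhere in the lane. The gel must resolve an extension to the next in-frame stop or transcript end, at 0.11 kDa per codon.

If the droplets without release factors approach the eEF2-free background, I'll screen by imaging. If they match the complete ones in both brightness and bands, I'll test for contamination and measure peptide release directly. If they are bright with shifted product, I'll test compounds in separate pools and score the shift.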